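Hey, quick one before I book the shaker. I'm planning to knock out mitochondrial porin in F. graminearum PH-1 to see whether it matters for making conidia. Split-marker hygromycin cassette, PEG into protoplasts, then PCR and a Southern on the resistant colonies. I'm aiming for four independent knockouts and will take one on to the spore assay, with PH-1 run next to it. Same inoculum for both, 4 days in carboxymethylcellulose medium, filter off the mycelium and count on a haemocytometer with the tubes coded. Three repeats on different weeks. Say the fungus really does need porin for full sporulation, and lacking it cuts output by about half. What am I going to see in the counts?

You should see roughly half as many conidia from the knockout as from PH-1. If PH-1 gives, say, a million per mL, expect around 500,000 from the mutant. Absolute yields will wander from week to week, but the mutant should come out lower in each pair. Counting 200 or more spores per sample keeps counting error to roughly 7% or less, well below a twofold gap.

The thing I'd wonder about is that you're assaying one transformant, and protoplasting or a stray insertion can leave other changes behind. To alter this result, though, your chosen isolate would need a second change that substantially affects sporulation. The Southern, probed for the cassette, should expose extra copies, and an unseen mutation with that much effect is uncommon. You'll also have three sibling knockouts on plates, so an isolate that grows oddly would stand out before you picked it.

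So the simple expectation holds, with the mutant at about 50% of PH-1 across the three repeats. Go ahead and book the shaker.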